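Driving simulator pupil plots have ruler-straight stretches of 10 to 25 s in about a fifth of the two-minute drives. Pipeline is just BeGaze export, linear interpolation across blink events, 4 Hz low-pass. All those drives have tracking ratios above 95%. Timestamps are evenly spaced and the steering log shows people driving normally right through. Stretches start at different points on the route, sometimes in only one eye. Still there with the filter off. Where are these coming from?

Almost certainly your interpolation is drawing them. BeGaze appears to have no maximum blink duration, so it can label a long stretch of lost pupil as a blink, and your pipeline then joins the two ends with a line. Glasses reflections, a head turn or a hand on the wheel can hide one or both eyes while driving and timestamps carry on normally.

The tracking ratio doesn't clear these drives, because SMI doesn't count time labelled as a blink as lost. A drive can lose 25 seconds this way and still score above 95%.

Plot the untouched diameters for each eye in one bad drive, with the blink events shaded. Zeros or missing values under one long blink confirm it. If there are good samples under the line, your script is probably merging blinks or pairing an onset with the wrong offset, so match events within each eye and trial. If the line is already in the export, check the export settings and go back to the original recording.

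Then rebuild the mask from each eye's samples. Mark blinks, zeros and implausible jumps, pad gaps by about 100 ms on each side, and interpolate only those originally shorter than about 500 ms. Leave the rest missing and filter each continuous segment separately. Where one eye survives, use it for the whole drive or correct for the offset between eyes, since simply switching creates steps.

Rerun all the drives, because shorter false stretches are easy to miss. Calculate your own valid percentage for the analysed eye before interpolation, set a cutoff such as 80% per analysis window, and check whether losses differ by condition. Screen any baselines separately, since a bad one corrupts the whole corrected drive.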